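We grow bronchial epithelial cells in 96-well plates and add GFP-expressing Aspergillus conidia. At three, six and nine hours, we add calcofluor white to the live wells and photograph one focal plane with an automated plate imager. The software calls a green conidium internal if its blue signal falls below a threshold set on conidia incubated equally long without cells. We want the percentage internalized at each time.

Start with the two ways a conidium becomes dim. Let p be the fraction inside cells, and q the chance that an external conidium falls below the threshold. If all internal conidia exclude the dye, then:

Dim fraction = p + (1 − p)q.

Solving for p requires q in coculture, which cell-free wells cannot supply. Epithelial cells suppress the metabolism of conidia that remain outside, and these conidia can stain weakly. Stalled germination probably leaves less stainable wall, although that is unproven. Serum also reduces staining. As q approaches one, nearly everything looks internal even without uptake, however well the controls are time-matched.

An imager inherits this error just as a cytometer does. Its single plane also confuses conidia on cells with conidia in them. You therefore need to obtain p from position:

1. Label all conidia before infection. Your GFP serves this purpose, as would calcofluor. Keep serum constant.
2. At each time, fix the cells and label membranes with a contrasting fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
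3. Collect confocal z-stacks through the whole cell depth.
4. In orthogonal views, call a conidium internal only if it lies fully within the cell boundary.
5. Score 100–200 cell-associated conidia per well, in three wells in each of three independent experiments.
6. Calculate 100 × internal / (internal + surface-bound). Washing removes conidia, so this is not a percentage of the inoculum.

Include macrophages as a positive control, expecting roughly 70% uptake or more within an hour. Test any uptake inhibitor on conidia alone with FUN-1, since it may suppress the fungus itself.

The evidence for this error comes from one cell line and mainly one isolate, so check its size in your plates. Keep the automated readout only if it gives separate populations, shows visibly external conidia as bright, and agrees with parallel stacks, including at an early time with negligible uptake.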